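Bacteria in diluted manuka honey often start growing sooner when catalase is added to destroy peroxide. The hours gained look like a measure of peroxide's contribution. However, catalase can also shorten the delay imposed by another ingredient, methylglyoxal, for reasons still unsettled. In general, the difference a reagent makes includes everything it does, intended or otherwise.

Apply this in the following exercise.

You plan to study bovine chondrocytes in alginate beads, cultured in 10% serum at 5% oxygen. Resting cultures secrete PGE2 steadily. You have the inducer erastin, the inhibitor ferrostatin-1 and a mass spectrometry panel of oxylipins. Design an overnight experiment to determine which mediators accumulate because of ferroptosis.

To solve it, notice that the signal has a source besides the process under study. An inhibitor that reaches both will make that process seem more important than it is. Ferrostatin-1 is your catalase, ferroptosis your peroxide, and resting secretion your methylglyoxal. The drug can curb prostaglandin release from healthy mouse fibroblasts, so suspect this in chondrocytes. PGE2 could land at untreated levels while erastin still multiplied it as much as ever.

Cross erastin with ferrostatin-1 to give four groups: neither, each alone, and both. Record cell numbers and death, then test the interaction by two-way ANOVA on log concentrations. Dependence is supported if erastin's fold effect clearly shrinks, approaching one when measured against ferrostatin-1 alone.

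A fifth group answers a problem that honey would not suggest. Medium contains oxylipins that live cells can consume, so death alone may leave more behind. Incubate cell-free beads in the same medium for the same time, and count a mediator as released only if erastin lifts it above both these wells and untreated cultures.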